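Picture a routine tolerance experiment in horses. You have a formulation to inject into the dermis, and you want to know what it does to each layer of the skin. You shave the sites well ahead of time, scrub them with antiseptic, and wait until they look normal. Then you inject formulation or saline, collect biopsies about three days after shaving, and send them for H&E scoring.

Most of you will expect intact epidermis in the saline sections. But shaving and scrubbing can leave horse skin ulcerated and inflamed days later, at a scale your eyes cannot see. Your controls share that injury, and it can mask the epidermal effect you came to measure.

So your first and biggest decision is preparation. Consider clipping gently before injection and shaving, which helps sectioning, only immediately before biopsy. Inflammation then has little time to develop.

Second, prepare every injection site identically, down to the local anaesthetic. Sample untouched skin and prepared skin that received no injection. Include horses given only vehicle, since a systemic response can raise cell counts at a treated horse's saline sites.

Third, if the shaving and scrubbing are already done, describe the background you expect: focal epidermal ulcers with mixed perivascular dermatitis. Lymphocytes dominate, while macrophages sit around vessels and under ulcers. Neutrophils vary and may spread through the deep dermis in more inflamed sections. Saline sites may swell slightly.

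Fourth, score the epidermis, papillary dermis and reticular dermis separately and blind. H&E grades can miss differences, so count cells too. Stain for calprotectin and average the positive myeloid cells in five random fields per dermal layer, leaving out epidermis and hair sheaths because epithelium also stains. Compare treated and control sites within each horse. The reticular dermis may show the clearest contrast.

Fifth, decide what caused what. Similar ulcers at uninjected, saline and treated sites point to preparation, and the formulation answers only for the excess. When controls are ulcerated, finding no difference does not demonstrate epidermal safety.

The evidence here is thin. It does not separate razor from scrub, or tell us how often ulcers form or how fast they heal, and delayed shaving is untested. Take pilot biopsies under your own protocol, and do not assume the same injury in other species or in skin that was merely clipped.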